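A dark adenovirus reporter does not rule out a mouse tumor line for immune studies

B16 mouse melanoma cells exposed to an E1A-intact oncolytic human adenovirus type 5 look uninfected. They show essentially no EGFP reporter signal or killing even at 1,000 plaque-forming units (PFU) per cell, and the capsid protein hexon is undetectable. Yet exposed cultures express the early viral protein E1A and raise surface MHC I and CD80. In immunocompetent mice, injected tumors respond strongly, and the response depends on CD8 T cells. Screening by fluorescence or killing therefore misses some viral entry and discards a responsive model.

One possible reason for the dark reporter is that infection stalls after early gene expression. Alternatively, the virus may enter only a few tumor cells, while its activity in host cells drives the response in mice.

If you need viral gene expression in a new line that stays dark, blot for E1A one to two days after the same dose. Include uninfected cells, cells washed and harvested immediately after adding virus, and permissive human cells such as A375. New E1A keeps the line a candidate, but cannot distinguish widespread stalled infection from entry into a few cells. If only the human control is positive, choose another line for that purpose, although slight entry or a response in mice remains possible. If controls fail, repeat.

Judge a new line by a small efficacy pilot, because E1A and the surface markers are not established predictors of response. In immunocompetent mice with tumors of about 80 mm³, give 7.5 × 10^8 PFU in 50 μL intratumorally daily for five days, alongside a vehicle control. This costs animals, does not show which cells the virus enters, and has not been compared with other ways of choosing lines.

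The full pattern is established for B16 with the ZD55 viral backbone, in culture and in injected subcutaneous tumors, so that pairing needs no new screen. Efficacy is much weaker in uninjected distant tumors and in nude mice. Do not assume that it carries over to other lines, backbones or routes.

The usual screen remains right for studying direct oncolysis, a therapeutic protein made by tumor cells, or gene delivery with E1-deleted vectors, because these require killing or transgene expression. For immune studies of an E1A-intact virus, keep the line if its tumors respond in immunocompetent mice, even when the reporter stays dark.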